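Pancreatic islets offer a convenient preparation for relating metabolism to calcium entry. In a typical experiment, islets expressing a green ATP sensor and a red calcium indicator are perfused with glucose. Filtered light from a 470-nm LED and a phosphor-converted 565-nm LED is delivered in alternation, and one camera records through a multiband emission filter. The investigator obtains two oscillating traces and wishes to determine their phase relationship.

The telling detail is the phosphor-converted source. Its subsidiary peak near 425 nm can penetrate a narrow excitation filter and excite the ATP sensor. Multiband detection then admits green fluorescence to the calcium frames, potentially biasing the phase estimate.

Before interpreting or unmixing these frames, place a 450-nm longpass in the 565-nm beam. The severity of leakage is poorly characterized, so compare green-only islets with and without this filter. A decrease greater than its passband loss indicates contamination, and affected experiments should be repeated. Laser excitation or red-only detection makes the addition unnecessary.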